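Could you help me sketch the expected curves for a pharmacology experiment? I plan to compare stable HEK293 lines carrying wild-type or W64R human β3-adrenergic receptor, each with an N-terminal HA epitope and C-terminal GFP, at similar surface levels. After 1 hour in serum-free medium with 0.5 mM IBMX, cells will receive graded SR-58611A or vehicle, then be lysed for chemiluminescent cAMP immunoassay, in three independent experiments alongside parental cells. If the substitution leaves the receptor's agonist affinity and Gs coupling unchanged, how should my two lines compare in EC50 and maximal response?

Your immunoassay responds to cAMP in the lysate, whichever receptor prompted its production. With IBMX slowing breakdown, the amount mainly reflects cyclase activity over the stimulation period. GFP will not contribute light, since a chemiluminescent read uses no excitation. If the assay is competitive, light falls as cAMP rises, so convert to concentrations within the standard range before plotting.

The tags deserve a thought, because they could alter trafficking or coupling. However, a short N-terminal HA epitope lies away from the transmembrane binding pocket, and C-terminal GFP generally leaves adrenergic Gs signalling intact. Both receptors carry the same tags, and you have matched surface levels. The tags might shift absolute potency somewhat, but to separate your curves they would have to affect one variant selectively, and there is little reason to expect that.

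HEK293 cells also have some endogenous β-adrenergic receptors, mainly β2, which could contribute at high agonist concentrations. That response would need to rival the transfected one to disguise the comparison, which is unlikely with a β3-selective agonist and overexpressed receptor. Your parental cells show what no functional added receptor would look like: a nearly flat line, perhaps lifting at the highest doses. Two inactive constructs therefore could not pass for two equally active ones.

I would sketch two essentially superimposed sigmoids of cAMP against log SR-58611A concentration, with the same EC50 and the same maximum, well above the parental trace. The expected W64R to wild-type ratio is about one for both parameters, allowing for modest variation between stable lines. Receptor reserve may put both EC50 values below the binding dissociation constant, but with similar surface expression it should do so equally.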